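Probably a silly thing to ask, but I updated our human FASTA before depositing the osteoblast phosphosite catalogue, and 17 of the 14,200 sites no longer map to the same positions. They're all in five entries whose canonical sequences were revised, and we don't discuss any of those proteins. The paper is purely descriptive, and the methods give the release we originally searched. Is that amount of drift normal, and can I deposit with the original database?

Yes, that's normal, and you can deposit with the original database. Seventeen of 14,200 is about 0.1%, and UniProt routinely revises a few canonical sequences between releases. The original is also the right one to use, because it matches your search results and methods, so there's no need to search again.

Upload the exact FASTA you searched, including any contaminant entries, and keep the original positions in the catalogue. If you like, add a sentence to the README naming the five revised accessions, and include a flanking sequence window for each site so that others can remap to any later release.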